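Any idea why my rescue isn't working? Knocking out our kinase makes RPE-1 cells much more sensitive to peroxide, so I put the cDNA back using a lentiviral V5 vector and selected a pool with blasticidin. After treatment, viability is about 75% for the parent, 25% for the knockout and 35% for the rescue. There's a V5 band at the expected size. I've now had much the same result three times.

My best bet is that only some of your pool expresses the kinase at a useful level. Blasticidin resistance doesn't guarantee expression, especially from a separate promoter, and a blot hides the variation. Full rescue in a fifth of the cells would give exactly your 35%.

Start with V5 immunofluorescence, using the knockout as the negative control, and blot parent and rescue side by side with an antibody against the kinase itself. If staining is patchy, retransduce or pick several expressing clones, and check that your blasticidin dose kills untransduced cells. If expression is uniform but far from endogenous, change the promoter or titrate a doxycycline-inducible version, since too much kinase can fail as badly as too little.

Next I'd suspect that the protein is made but doesn't work. The tag may interfere, particularly if that end carries a targeting or docking motif, or the cDNA may be mutated or the wrong isoform. Sequence the plasmid, compare it with the isoform RPE-1 expresses, and check phosphorylation of a known substrate after peroxide, if you have one. Good expression without activity, or staining in the wrong compartment, would send me to an untagged construct. If the cells still express Cas9 and the guide, they can also cut your cDNA, so add silent changes at the target site.

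Finally, the sensitivity may be partly clonal or off-target. Test two independent knockout clones or a fresh knockout pool made with another guide. If those aren't sensitive, the kinase probably isn't responsible. If they are and cDNA still fails, repairing the endogenous locus is the fallback.

For the next run, include empty-vector knockout cells, withdraw blasticidin a few days beforehand and use six to eight doses of freshly diluted peroxide, because a single dose can hide a real shift. Match cell density carefully at treatment, as cells consume peroxide and denser wells survive better.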